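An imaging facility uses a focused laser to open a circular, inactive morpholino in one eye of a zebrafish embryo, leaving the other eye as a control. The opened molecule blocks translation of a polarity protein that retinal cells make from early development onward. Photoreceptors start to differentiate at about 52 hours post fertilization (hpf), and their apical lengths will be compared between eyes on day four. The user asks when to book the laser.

Book it for about 30 hpf. The eyes will differ only if protein is scarce when the cells need it. After illumination at time T, release and binding take a time B, and existing protein takes a further time D to decay below a working level. Depletion by onset therefore requires T ≤ 52 − (B + D). A laser does not shorten D, so a pulse just before differentiation comes too late. Taking B + D as 22 hours gives 30 hpf. That allowance is uncertain, so test neighboring times and stain both eyes at 52 hpf.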